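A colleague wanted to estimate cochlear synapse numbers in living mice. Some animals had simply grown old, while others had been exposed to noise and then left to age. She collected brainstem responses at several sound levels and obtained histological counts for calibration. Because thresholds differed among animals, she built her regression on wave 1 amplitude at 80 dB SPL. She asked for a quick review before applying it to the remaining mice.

Review: Refit with the amplitudes at 60 dB SPL. A loud tone seems a sensible way to limit outer hair cell effects, yet for widespread loss like this, the moderate tone gives better estimates despite the differing thresholds. Expect roughly half a synapse less error per inner hair cell, which is about as good as the best envelope following response. A slope across levels offers no such gain.

Fit count = b0 + b1 × amplitude separately for each level, after verifying measurable peaks in the worst ears. The evidence is narrow, so compare the fits on animals withheld from training.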